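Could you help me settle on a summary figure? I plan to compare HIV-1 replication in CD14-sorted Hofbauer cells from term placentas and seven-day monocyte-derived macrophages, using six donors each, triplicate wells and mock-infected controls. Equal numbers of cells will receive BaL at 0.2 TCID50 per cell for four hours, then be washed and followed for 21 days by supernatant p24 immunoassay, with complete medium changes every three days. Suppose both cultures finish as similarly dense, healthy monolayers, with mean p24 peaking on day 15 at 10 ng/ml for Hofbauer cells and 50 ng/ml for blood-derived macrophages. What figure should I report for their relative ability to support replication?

Report that Hofbauer cells supported about fivefold lower HIV-1 BaL replication than monocyte-derived macrophages, reaching 20% of their peak p24 (10 versus 50 ng/ml on day 15).

The ratio is a fair summary because both cultures received the same inoculum per cell, peaked together and finished similarly dense and healthy, so cell loss is an unlikely explanation. With complete medium changes, each peak reflects the same three days of production, and residual inoculum will be negligible by then.

Average the triplicates within each donor, then calculate a confidence interval for the ratio from log-transformed values, with six donors per group. Show the full 21-day curves alongside it.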